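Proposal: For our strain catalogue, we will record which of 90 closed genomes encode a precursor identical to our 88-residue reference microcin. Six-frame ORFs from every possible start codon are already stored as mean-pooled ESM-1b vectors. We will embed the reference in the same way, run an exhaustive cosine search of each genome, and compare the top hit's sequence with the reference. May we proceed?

Review: One might fear genes broken across contigs, but these genomes are closed.

Taking only the best angular match from a vast pool does invite a question, since unrelated entries can outrank distant relatives, possibly because magnitude is ignored. For discovering divergent microcins, Manhattan or Euclidean distance on unscaled vectors can succeed where cosine fails. Experience varies between labs, and such searches should be checked with known members.

Distant relatives may well rank poorly here too, but they don't count towards this catalogue entry. An identical sequence, embedded identically, gives the same vector and a cosine of 1, the highest possible score. No background ORF can exceed it.

Proceed with cosine. Compare each top hit with the reference as proposed, and record the exact precursor as present or absent.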